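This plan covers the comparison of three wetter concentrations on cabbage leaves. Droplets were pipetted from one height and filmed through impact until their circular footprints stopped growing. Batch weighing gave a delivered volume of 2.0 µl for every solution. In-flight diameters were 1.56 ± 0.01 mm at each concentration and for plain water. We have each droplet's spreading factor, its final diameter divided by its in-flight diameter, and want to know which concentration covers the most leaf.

Spreading factors can misrank pipetted surfactant solutions when trapped air swells the in-flight diameter without adding liquid. That would show up as droplets larger than their volume allows. Here, 2.0 µl corresponds to a sphere of diameter (6V/π)^(1/3) = 1.56 mm, which matches the images at every concentration, with the same scatter as water. The denominator therefore represents the liquid delivered. We will use the spreading factors as recorded, rank the concentrations by their means and report the change at each concentration step with a confidence interval.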